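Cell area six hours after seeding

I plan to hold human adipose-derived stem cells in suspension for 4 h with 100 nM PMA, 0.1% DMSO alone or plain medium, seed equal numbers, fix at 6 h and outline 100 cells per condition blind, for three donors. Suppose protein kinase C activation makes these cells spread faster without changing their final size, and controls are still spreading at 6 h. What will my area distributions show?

A cell seeded from suspension lands as a small sphere, then flattens and enlarges its footprint until it reaches a plateau. Fixing at one time captures how far each cell has progressed. If treatment speeds spreading without altering the plateau, treated cells will be larger for as long as the controls are still catching up, which you have specified is the case at 6 h.

Could PMA kill enough cells to distort this, by leaving rounded, dying cells or selecting a subset of survivors? That would require substantial death within about ten hours. A 4 h exposure to 100 nM is an ordinary way to activate protein kinase C, and mesenchymal cells generally tolerate it well. Any stress from being held in suspension is shared by all three groups. Toxicity is therefore unlikely to change the picture.

The PMA distribution will be shifted towards larger areas, with a higher median, fewer small, rounded cells and more cells at or near full size. Its upper limit should not exceed what fully spread controls eventually reach. The DMSO and plain medium distributions should nearly coincide at smaller areas. Expect broad, overlapping distributions, because these cells vary considerably in size, and compare the PMA and DMSO medians within each of the three donors. The size of the gap will depend on how far the controls still have to go, and it would close at later times as they finish spreading.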